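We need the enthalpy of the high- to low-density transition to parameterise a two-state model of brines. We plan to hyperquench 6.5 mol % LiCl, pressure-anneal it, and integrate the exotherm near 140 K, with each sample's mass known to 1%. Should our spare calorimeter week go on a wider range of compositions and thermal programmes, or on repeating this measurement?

Normalising the heat is the usual headache with cold-loaded samples, but your masses take care of that. My concern is that an integral gives the difference between two states, while your model assumes a particular route between them. Any compacted glass can give off heat as it loosens, with or without a second amorphous phase.

Hyperquenched LiCl appears simply to relax from about 5.8 mol % upward, yet its exotherm falls almost where water's does, probably because that is where it becomes mobile. You could be fitting a heat of relaxation, and extending two-state behaviour too far into the salty range. Laboratories differ on this, with some preparations remaining polyamorphic to about 10 mol %, so check yours.

Take the first option, and use it to find out whether the dense and expanded states have separate glass transitions. Include pure water and a concentrated reference. Scan each dense glass at 30 K/min to just past the exotherm, avoiding crystallization, anneal near 128 K for 30 minutes, cool and rescan. A first-scan transition near 120 K, distinct from the rescan's, supports polyamorphism. One large step near 140 K in both scans, matching the reference, indicates relaxation, though that step in the rescan alone doesn't. Cross-check with diffraction through the change, and fit only compositions where both methods support two states.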